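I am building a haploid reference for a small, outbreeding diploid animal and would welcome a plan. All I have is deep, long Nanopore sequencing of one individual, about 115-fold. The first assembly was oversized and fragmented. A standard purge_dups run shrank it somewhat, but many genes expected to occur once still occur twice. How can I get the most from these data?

Rebuild from fewer reads, because competing haplotypes cause breaks that purging leaves behind.

1. Map the current reads against the retained contigs and flagged haplotigs together, using LAST and last-split.
2. Remove just the reads assigned to haplotigs.
3. Assemble the remainder anew with Flye.
4. Rerun purge_dups with fresh cutoffs, since half depth alone no longer marks a haplotig, and loop until none appear.
5. Weigh contiguity against BUSCO duplication across every round, excluding those with appreciably reduced completeness. The final round need not win.

Few genomes have been assembled this way, so verify the improvement over your single purge.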